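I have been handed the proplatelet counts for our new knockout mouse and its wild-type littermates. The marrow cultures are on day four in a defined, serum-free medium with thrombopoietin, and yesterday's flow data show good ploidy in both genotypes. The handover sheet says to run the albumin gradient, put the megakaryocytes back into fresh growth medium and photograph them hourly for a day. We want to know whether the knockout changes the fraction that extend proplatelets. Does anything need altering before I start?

Going back into growth medium would worry me if these cells had matured in serum. I would then withdraw it immediately after enrichment, which appears to hold cells in G1 and lets more form proplatelets within 24 hours, even without the hirudin that marrow cultures usually need. Labs disagree about that gain, so I would check it in split cultures.

But our medium has been serum-free throughout, and there is nothing to withdraw. I will follow the sheet, treat both genotypes alike and report proplatelet-bearing cells as a percentage of all megakaryocytes.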